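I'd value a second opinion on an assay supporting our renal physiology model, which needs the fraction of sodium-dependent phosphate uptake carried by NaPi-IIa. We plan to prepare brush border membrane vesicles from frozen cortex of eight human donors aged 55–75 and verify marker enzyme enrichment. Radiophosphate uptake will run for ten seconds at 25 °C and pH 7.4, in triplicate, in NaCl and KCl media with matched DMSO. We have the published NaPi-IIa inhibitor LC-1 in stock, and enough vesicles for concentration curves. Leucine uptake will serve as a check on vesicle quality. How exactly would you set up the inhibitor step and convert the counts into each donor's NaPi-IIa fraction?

Subtracting KCl from NaCl uptake gives me the sum of NaPi-IIa, NaPi-IIc and PiT activity. Ten seconds should approximate initial rate, leucine will expose freezing damage, and a ratio within each donor cancels differences in vesicle yield. The assignment to IIa therefore rests on the inhibitor.

Being published as a NaPi-IIa inhibitor doesn't establish that LC-1 fully blocks the human protein while sparing human IIc, and I can't vouch for that selectivity. The two are close relatives, and IIc matters in humans, since losing it causes hereditary phosphate wasting. Would concentration curves reveal a problem? Not reliably, because similar potency against both would give one smooth curve whose plateau I'd wrongly credit to IIa. I consider that a substantial risk, though I can't put a size on it.

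I'd therefore define the fraction with PF-06869206, which inhibits human IIa at submicromolar concentrations and is selective over IIc and the PiTs. I'd preincubate vesicles for about ten minutes in sodium-free buffer with half-log steps from 0.01 to 30 µM, keeping the same concentrations and DMSO in both uptake media. Uptake would use 0.1 mM phosphate, followed by an ice-cold stop and rapid filtration. I'd also run leucine at the highest doses, excluding any that reduce its uptake, since a collapsing sodium gradient would mimic inhibition.

After subtracting filter blanks, I'd divide counts by specific activity, protein and time, then take NaCl minus KCl at each concentration and fit each donor's curve with a free lower plateau. The NaPi-IIa fraction is one minus the ratio of that plateau to the vehicle value. Without a clear plateau, I'd report the observed inhibition as a lower bound. These fractions, valid for the assay conditions, would go into the model, while any LC-1 result would be labeled only as LC-1-sensitive uptake.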